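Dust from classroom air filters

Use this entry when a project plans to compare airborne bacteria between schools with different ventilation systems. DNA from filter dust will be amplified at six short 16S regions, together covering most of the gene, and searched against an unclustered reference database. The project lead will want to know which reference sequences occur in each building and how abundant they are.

The usual approach names one best hit per organism, which hides ties between entries identical over the bases read. Six regions greatly reduce the ties, but one such panel resolves only about 40% of unclustered Greengenes entries. Calculate your own rate.

1. Expand entries with up to three ambiguous bases, discard those with more, and keep distinct sequences, so that comparisons use definite bases.
2. Run in silico PCR with at most two mismatches per primer, because only amplified regions supply evidence.
3. Trim products to the bases sequenced, because unread differences separate nothing.
4. Group entries identical across regions and count the singletons, adding regions one at a time. This is the key step, since it sets what the project can promise.
5. Assign sample reads by primer, match them to references and fit abundances jointly, so that every region constrains the answer.
6. Calculate exp(−Σ p ln p) from the candidate shares p in each group, to show how many candidates effectively remain.

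Give the project lead the unique fraction before sampling, and compare schools by groups with their ambiguities attached.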